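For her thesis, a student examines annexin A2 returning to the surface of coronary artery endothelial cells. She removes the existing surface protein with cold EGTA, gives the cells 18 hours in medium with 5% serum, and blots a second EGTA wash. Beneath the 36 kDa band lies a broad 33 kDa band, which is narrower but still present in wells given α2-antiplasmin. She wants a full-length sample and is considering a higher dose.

**Question 1. Why is a higher dose unlikely to work?**

The broad band probably holds two nearly identical fragments. Its narrowing suggests that plasmin's product has gone, leaving one made by a chymotrypsin-like activity, probably from serum. That activity can be the main source of the band, but blocking it alone would leave plasmin free to cut.

**Question 2. What should she do instead?**

Immediately after stripping, she should add medium containing both 0.66 µM α2-antiplasmin and 30 µM fresh chymostatin. She should run untreated and single-inhibitor wells too, resolve 30–36 kDa, and use a C-terminal antibody, with stripped-cell lysate as the intact reference. Success leaves only very faint fragments.

**Question 3. What else needs checking?**

The evidence is qualitative and from one cell line, so she should test her serum with a chromogenic chymotrypsin substrate and repeat the controls with each new lot. She should also blot membranes pelleted from the medium, because inhibiting plasmin can increase annexin A2 release and alter her measure of recovery.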